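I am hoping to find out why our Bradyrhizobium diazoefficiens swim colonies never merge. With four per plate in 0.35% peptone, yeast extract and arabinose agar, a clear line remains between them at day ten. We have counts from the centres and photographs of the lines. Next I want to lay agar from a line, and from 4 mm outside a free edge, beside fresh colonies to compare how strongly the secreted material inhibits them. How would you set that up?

First account for the bacteria you would be transferring. The line can contain about 10⁸ CFU/ml, and the outer agar about 10⁷. A 100 µl piece would therefore deliver roughly ten million or one million live cells, and any inhibition could reflect those cells as well as secreted material. Assuming a sharp exponential fall from the visible edge can understate the outer population 100-fold, because clear-looking agar hides swimmers.

These are rough values for one strain, so count both sources. Vortex 100 µl in 900 µl of sterile diluent for 30 seconds, shake for 10 minutes and revortex. Put down triplicate 20 µl drops spanning overall dilutions of 10⁻² to 10⁻⁶. About five days later, divide each count by 0.02 ml times its overall dilution.

For the inhibition test, spin liquid out of the agar, filter it and confirm by plating that nothing grows. Treat uninoculated agar identically as your control.

Before interpreting the line as killing, apply a live/dead stain and check for outgrowth in fresh medium. Its cells may be alive, with their growth and swimming suppressed.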